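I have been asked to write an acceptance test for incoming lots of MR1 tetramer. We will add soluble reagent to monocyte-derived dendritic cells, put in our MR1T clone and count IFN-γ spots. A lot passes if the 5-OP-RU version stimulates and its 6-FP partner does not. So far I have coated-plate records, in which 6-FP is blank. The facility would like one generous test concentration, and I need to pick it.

Those records only cover direct recognition. Once dendritic cells are present, concentrated MR1/6-FP can activate a clone that ignores it on plastic, so a generous dose could make me reject ordinary material. The evidence is limited to one clone and the cause is unknown, so I need our own curve.

I'll titrate both tetramers equally, starting well below 0.1 pM, with dendritic cells throughout. At every dose I'll compare 6-FP with cocultures given no reagent, watching for a rise at the top. My test concentration goes where 5-OP-RU is clearly positive but unsaturated and 6-FP adds nothing.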